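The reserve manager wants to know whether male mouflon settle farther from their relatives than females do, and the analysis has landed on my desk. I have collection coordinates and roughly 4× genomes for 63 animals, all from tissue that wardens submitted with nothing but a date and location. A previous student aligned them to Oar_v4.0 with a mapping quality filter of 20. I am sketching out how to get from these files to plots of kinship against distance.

The whole comparison rests on sex labels, which I must infer from X coverage. On this reference, female sheep come out around 0.74 of autosomal coverage and males around 0.42, even with good DNA. Requiring the human threshold of 0.80 would nearly empty my female group, so the observed clusters must set the boundaries.

For each mouflon, I'll divide X reads per base by reads per base on each autosome. The mean of the 26 ratios is Rx, and their standard deviation over √26 is its SE. Once a plot shows two modes, I'll find their centres by k-means with k = 2, expecting about a twofold difference.

Provided both limits fall in my gap, I'll label an animal female when Rx − 1.96 × SE is above 0.65 and male when Rx + 1.96 × SE is below 0.50. The remainder stay unlabelled. These limits are provisional, so I'll ask whether the wardens can confirm any sexes. Only then will I plot kinship against distance separately for male pairs and female pairs.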